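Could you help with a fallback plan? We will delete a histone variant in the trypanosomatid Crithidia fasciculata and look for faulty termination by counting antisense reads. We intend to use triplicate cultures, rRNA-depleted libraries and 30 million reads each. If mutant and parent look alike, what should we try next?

I would ask what that count lumps together, since unaffected ingredients pull any combined score toward no change. In a rubber hand illusion, a wrong-sided hand weakens ownership but largely spares duplicated touch, so averaging the ratings can hide the effect.

Your libraries might similarly make defective termination look normal. In Trypanosoma brucei, depletion yields 10–100 times more baseline antisense than poly(A) selection. It catches the broad rise after loss of histone H4v but, probably owing to that background, misses the local peaks after loss of DNA base J. Crithidia may differ, so test it.

Save half of each RNA sample for stranded poly(A) libraries. Compare mutant with parent within each preparation, looking separately at termination sites and whole transcription units, and report both results.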